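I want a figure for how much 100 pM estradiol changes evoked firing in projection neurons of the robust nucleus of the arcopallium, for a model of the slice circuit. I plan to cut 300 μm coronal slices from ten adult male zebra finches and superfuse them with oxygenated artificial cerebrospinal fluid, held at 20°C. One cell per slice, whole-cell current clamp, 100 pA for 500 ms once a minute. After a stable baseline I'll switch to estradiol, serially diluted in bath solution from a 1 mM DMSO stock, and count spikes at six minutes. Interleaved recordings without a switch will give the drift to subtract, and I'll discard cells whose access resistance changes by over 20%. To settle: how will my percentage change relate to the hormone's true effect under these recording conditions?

Let's start with what we're borrowing. Bath application during whole-cell recording was largely worked out on rodent slices, and it needs cells that fire reproducibly, a drug that reaches them and an inert vehicle. These finch projection neurons fire regularly, and estradiol enters tissue readily. A finch runs near 40°C, so cooling will alter channel kinetics and signalling, but we've defined our target as the effect at 20°C. Temperature only matters if we carry the number over to a living bird.

Could DMSO be responsible, since our drift controls don't receive it? Going from 1 mM to 100 pM is a ten-million-fold dilution, leaving 0.00001% DMSO, or about 1.4 µM. Effects on excitability generally need roughly a thousand times that or more, so we can dismiss it.

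Could dialysis through the pipette mimic a response? It can shift firing over six minutes, but our interleaved recordings undergo the same dialysis, and the access resistance limit removes deteriorating cells.

So our drift-corrected percentage should be a fair estimate of estradiol's true effect under these conditions, within sampling error. We can enter it in the model as the change at six minutes, for nominally 100 pM estradiol and a 100 pA step at 20°C.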